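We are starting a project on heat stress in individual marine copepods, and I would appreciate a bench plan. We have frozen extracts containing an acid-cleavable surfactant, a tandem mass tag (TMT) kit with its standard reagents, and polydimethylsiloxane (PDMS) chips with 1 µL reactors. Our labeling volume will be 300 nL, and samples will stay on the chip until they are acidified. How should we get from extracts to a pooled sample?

Leave the kit's hydroxylamine in the box and make up 200 mM Tris at pH 8. When formic acid follows hydroxylamine within PDMS, the channels can turn dark and develop bubbles that shift liquid or stop it flowing. Tris supplies an amine to mop up TMT without that effect, even in triethylammonium bicarbonate (TEAB) buffer.

Begin by coating the reactors for an hour with 0.01% dodecyl maltoside, then rinse and dry them. An albumin coating would consume tag and could cut identifications by around tenfold. Keep protease inhibitors out of the digest so that cleavage is more complete.

After digestion, prepare TMT in 100 mM TEAB with 10% acetonitrile, load it immediately and label for an hour. Pure acetonitrile would quickly disappear through the walls.

Now add 100 nL of your Tris to each 300 nL reaction, making it 50 mM, and give it an hour on the shaker. Do not borrow the kit's 15-minute timing, as it can take 20 minutes just to mix. Follow with 400 nL of 10% formic acid. The resulting 800 nL contains 5% acid and fits your reactors. Allow 55 minutes at 40 °C to cleave the surfactant, then combine the samples and clean them up on C18.

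Rehearse before thawing any extracts. The damage is known only qualitatively from one platform, and hydroxylamine breakdown in acid is just a proposed explanation. Take pictures of a reagent-only run, looking for chambers that stay clear after the acid. If they do not, repeat once without quencher and once without TEAB. In another reactor, introduce untagged peptide after the Tris hour. Any tagging calls for a longer incubation or more Tris.

Finally, set TMT as a variable modification in your first search, and report complete labeling separately from partial labeling.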